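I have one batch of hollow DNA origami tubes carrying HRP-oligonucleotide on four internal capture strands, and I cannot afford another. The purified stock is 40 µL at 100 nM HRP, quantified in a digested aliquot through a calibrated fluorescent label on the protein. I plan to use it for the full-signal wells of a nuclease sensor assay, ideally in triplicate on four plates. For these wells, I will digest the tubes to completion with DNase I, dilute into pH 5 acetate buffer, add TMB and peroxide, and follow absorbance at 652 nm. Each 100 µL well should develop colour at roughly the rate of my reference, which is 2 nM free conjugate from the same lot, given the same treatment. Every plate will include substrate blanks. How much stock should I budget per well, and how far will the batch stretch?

A 100 µL well at 2 nM contains 0.2 pmol of HRP, and my stock holds 0.1 pmol per µL. Matching the amount of enzyme therefore takes 2 µL. Whether that also matches the rate depends on whether HRP released from the tubes behaves like the reference.

Confinement would be the obvious worry with intact tubes. A dense DNA wall could restrict substrate access, or change the local pH and TMB concentration enough to alter turnover. But I am digesting to completion before adding substrate, so there will be no wall left, and I have no reason to budget for either enhancement or suppression. Attaching an oligonucleotide can also change HRP activity, but the reference is the same conjugate lot and receives the same digestion, so that effect cancels, as does any effect of the DNase buffer.

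Empty capture sites would matter if I had calculated the concentration by multiplying tubes by four. Instead, I measured the protein through its own label, and did so after digestion, which should remove quenching caused by packing inside the tube. The 100 nM already refers to HRP and needs no occupancy correction.

The sample will still contain DNA fragments that the reference lacks. Assuming an ordinary scaffold and reasonable loading, the fiftyfold dilution leaves something like ten micromolar nucleotide. That is dispersed through the well and well below a usual TMB concentration, so I expect little effect. Fluorescence would also count any enzyme inactivated during preparation, but nothing here suggests such damage. I am fairly confident that equal amounts will give roughly equal rates, which is all these wells require.

Triplicates on four plates make twelve wells, using 24 µL and leaving 16 µL. The whole batch is twenty wells on paper, or about eighteen after ordinary pipetting losses. I will go ahead with 2 µL per well, which covers all four plates with about two more triplicates in reserve.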